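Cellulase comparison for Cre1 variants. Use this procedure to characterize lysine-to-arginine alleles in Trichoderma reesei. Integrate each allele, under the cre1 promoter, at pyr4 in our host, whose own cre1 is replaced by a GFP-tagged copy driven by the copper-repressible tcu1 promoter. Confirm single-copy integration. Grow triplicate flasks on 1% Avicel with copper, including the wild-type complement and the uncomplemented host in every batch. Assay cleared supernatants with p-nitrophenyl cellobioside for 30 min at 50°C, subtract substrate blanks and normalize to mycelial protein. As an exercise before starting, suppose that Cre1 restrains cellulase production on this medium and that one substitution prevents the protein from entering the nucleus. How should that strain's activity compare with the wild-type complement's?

It helps to follow a hypha into the Avicel flask. It senses copper and shuts down the tcu1 promoter, so new Cre1 comes almost entirely from the allele at pyr4. As it digests cellulose, it releases sugars that both induce cellulase genes and feed back through Cre1. In the wild-type complement, Cre1 enters the nucleus and restrains those genes. In your mutant, it stays in the cytoplasm and cannot reach them.

The main question is whether the hypha still has enough normal Cre1-GFP to hide that defect. The promoter could leak, but tcu1 is strongly repressed by modest amounts of copper, and leakage would have to supply a substantial share of normal Cre1 activity to erase the difference. A trace would only narrow it. Your uncomplemented host experiences the same leak, so its separation from the wild-type complement shows the available range in every batch, and nuclear GFP offers a direct check.

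A hypha grown beforehand without copper would also arrive carrying some Cre1-GFP. That protein will be degraded and diluted as the mycelium grows, while cellulase accumulates over days on Avicel. Carryover might delay the divergence, but it should contribute little by harvest.

Finally, cells lacking functional Cre1 may grow differently. Normalizing to mycelial protein largely accounts for that, and the assay measures stable enzyme already secreted, so the cells' response to harvesting has little bearing on it.

The import-defective strain should therefore show higher p-nitrophenyl cellobioside activity per unit of mycelial protein than the wild-type complement, close to that of the uncomplemented host with copper. The size of the increase depends on how strongly Cre1 restrains production on Avicel, but the allele should read as a loss of function.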